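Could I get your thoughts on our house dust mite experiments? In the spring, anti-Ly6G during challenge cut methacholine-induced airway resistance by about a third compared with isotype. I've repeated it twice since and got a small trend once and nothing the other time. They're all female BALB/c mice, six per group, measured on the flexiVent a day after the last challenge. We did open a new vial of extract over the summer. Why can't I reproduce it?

My best bet is that the spring experiment overestimated a smaller effect. With six per group and a typical 25 to 30% scatter in resistance, you'd detect even a true one-third reduction only about half the time. One hit, one trend and one miss is quite compatible with that.

The extract is next, particularly if the lot changed. Endotoxin and allergen content vary widely, and a less neutrophilic response leaves anti-Ly6G less to remove. Compare the certificates, then the isotype groups across runs. If BAL neutrophils or airway responsiveness fell after the summer, suspect the extract and test old against new if any remains.

Depletion may also have slipped. Injected antibody masks Ly6G staining, so check on cytospins, where surviving neutrophils can't hide. If they persist, try fresh antibody at 200 µg every other day, starting a day before challenge. Get absolute eosinophil counts from the same slides, since eosinophils in allergic lungs can carry Ly6G and be depleted too. If they fell in the spring, that effect may not have been down to neutrophils.

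For now, analyse all three runs together using the full dose-response curves, with experiment as a blocking factor, and look at the confidence interval. Then do one decisive study with a single aliquoted lot, saline controls and about 15 mice per HDM group, or nearer 30 to detect a 20% reduction. Mix treatments within cages and alternate them blind on the flexiVent. If that is negative despite good depletion, neutrophils probably contribute little to hyperresponsiveness in this model.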